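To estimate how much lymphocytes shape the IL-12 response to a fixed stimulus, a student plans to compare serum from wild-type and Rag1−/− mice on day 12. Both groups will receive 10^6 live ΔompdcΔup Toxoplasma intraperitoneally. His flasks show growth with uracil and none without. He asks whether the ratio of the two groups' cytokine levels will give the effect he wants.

**1. What does the ratio assume, and why might that fail?**

It assumes equal exposure. His flasks do not exclude growth on traces of uracil. By day 12, this strain can rise about tenfold in Rag1−/− mice while declining in normal mice, so the ratio would confound lymphocyte effects with parasite burden.

**2. How should he choose a better stimulus?**

He should titrate uracil for his stock beside cps1-1, which these mice reportedly tolerate. He infects fibroblasts with twice-washed parasites, adds zero or 0.25 to 512 µM uracil in twofold steps, and scores 50 random vacuoles per duplicate culture at 32 hours, in three runs. If parasites per vacuole begin rising at low micromolar levels, or far below the reference, he should use the stricter strain.

**3. What must he verify before interpreting cytokines?**

No cutoff guarantees arrest, so he needs a four-week pilot in both genotypes with humane endpoints. He should count free parasites and infected cells through day 12 and calculate net doublings as log2(recovered/inoculated). Reculturing with and without uracil distinguishes reversion from rescue.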